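An integrated hairpin RNA is meant to keep a gene quiet throughout a fermentation. In the microbe Schizochytrium, however, silencing slackens as the culture ages, possibly for want of an amplifying enzyme, so early samples promise too much.

A rising series of shocks is meant to find a fly's seizure threshold. Yet the weak opening shocks can apparently protect against stronger ones, possibly by depleting synaptic vesicles, and the fly seems resistant. Both methods wrongly assume that responsiveness outlasts exposure unchanged.

**Worked case**

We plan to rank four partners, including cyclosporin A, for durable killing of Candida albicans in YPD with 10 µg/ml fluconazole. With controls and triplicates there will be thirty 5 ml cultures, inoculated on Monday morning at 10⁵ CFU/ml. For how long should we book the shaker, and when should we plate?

A short booking would make the same assumption. Days in drug correspond to the ageing fermentation or the accumulating shocks, and killing is the response that may dwindle. Finishing on Wednesday could reward a partner that fails on Thursday.

For unknown reasons, cyclosporin cultures do regrow by 72 h, although brefeldin A, no better at 24 h, keeps counts at the detection limit. The ranking must therefore rest on net kill at 72 h, and not on early rates relative to cyclosporin. Book through Thursday and plate washed cells on all four mornings, making 120 samples. Spread 100 µl undiluted on drug-free agar to detect 10 CFU/ml, and keep a wide dilution series on the last two days to catch regrowth.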